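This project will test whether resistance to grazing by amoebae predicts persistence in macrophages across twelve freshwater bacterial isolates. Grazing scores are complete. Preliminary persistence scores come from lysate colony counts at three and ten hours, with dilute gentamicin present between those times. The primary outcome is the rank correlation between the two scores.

Persistence will be remeasured before any correlation is calculated. Macrophages take up gentamicin, so the preliminary ranking may reflect drug sensitivity despite identical treatment of all isolates. Wells will receive a two-hour kill, three washes and antibiotic-free medium thereafter. Each score will be final colony-forming units divided by those at the post-wash baseline. Supernatants will be plated at baseline, at intervals and at harvest. If their counts per well are substantial relative to lysates, we will improve washing or shorten the incubation for the whole panel. Only drug-free scores will enter the primary analysis.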